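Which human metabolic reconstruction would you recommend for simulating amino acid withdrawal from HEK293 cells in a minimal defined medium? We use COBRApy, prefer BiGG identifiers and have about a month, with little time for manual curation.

I would use Recon3D, downloaded from BiGG as JSON or SBML. It loads directly into COBRApy, has the identifiers you prefer and covers amino acid metabolism well, though version 3.01 needs a small repair to grow without lipids. Human-GEM is more actively curated and would be my fallback, or my first choice for a longer project, but uses its own identifiers. With a month, I would skip extracting a HEK293 model, since pruning often creates gaps that need repair.

Spend the first week on the baseline. Explicitly select the full growth biomass reaction, since the maintenance version does not represent proliferation. Close all uptakes, including supply through sinks, and leave secretion open. Then reopen your medium components, oxygen, water and ions. Without measured rates, reasonable starting limits are about 0.5 mmol/gDW/h for glucose, 0.1 for glutamine and 0.01 to 0.05 for other amino acids, aiming for growth near 0.02 to 0.03 per hour.

Expect zero growth at this stage in 3.01. It cannot make the generic acyl groups in its phospholipids (Rtotal, Rtotal2 and Rtotal3), which a default triglyceride sink normally supplies. Check your copy by testing each biomass precursor with a temporary demand reaction, starting with lipids. If the gap is present, add a cytosolic reaction pooling one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, and make the three Rtotal-CoA forms interconvertible. Confirm that each donor can be made and that no ATP or carbon appears with uptakes closed. Document this assumed composition and any supplement you add.

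Next, block each amino acid's uptake in turn inside a "with model:" block, which restores the bounds afterwards. All nine essential amino acids should abolish growth. If one does not, look for an open sink, peptide or protein supply. Running 50%, 25% and 10% of baseline uptake also gives you limitation curves for little effort.

Take most care over glutamine, arginine, cysteine and tyrosine, because the generic network can make them by routes that cultured cells may barely express. Check those enzymes against the Human Protein Atlas HEK293 data and disable clearly absent ones, with phenylalanine hydroxylase the first to examine. The results will tell you whether growth is metabolically possible, but will not capture arrest through GCN2 or mTORC1 signalling.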